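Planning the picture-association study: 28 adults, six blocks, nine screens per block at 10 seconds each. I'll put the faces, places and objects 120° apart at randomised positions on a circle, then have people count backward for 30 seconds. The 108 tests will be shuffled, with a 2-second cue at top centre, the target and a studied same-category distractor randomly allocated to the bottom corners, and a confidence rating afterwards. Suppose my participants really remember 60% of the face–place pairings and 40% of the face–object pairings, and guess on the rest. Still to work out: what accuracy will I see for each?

I'll start with what a forgotten pairing earns. With two choices, guessing succeeds half the time, so accuracy is the remembered fraction plus half the remainder, unless something else in the procedure points to the answer.

The circle gives each picture a location as well as partners, and a test picture will sometimes appear near its studied position. Could that attract choices? It could, but study positions and test corners are randomised, so the distractor is as likely to match as the target. To shift the mean, matches would have to favour targets systematically, and here they do not. Random corners likewise neutralise a side preference, and the top-centre cue is equally far from both options.

The distractor is studied and from the same category, so neither novelty nor category gives the answer away. Counting backward limits rehearsal and the short display limits retrieval, but those costs are already included in my stated memory rates. Shuffling spreads order effects across both pairing types, and the confidence rating comes after the choice.

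The distractor does have its own studied partner, so someone could reject it by recalling that it belonged elsewhere. That would raise accuracy, but it needs a second successful retrieval during a brief test, and my supposition is that the remaining trials really are guesses.

I should therefore see about 80% correct for face–place pairings, from 60% plus half of 40%, and about 70% for face–object pairings, from 40% plus half of 60%. The true 20-point memory difference will appear as a 10-point accuracy difference, and doubling accuracy and subtracting 100 recovers the remembered percentages.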